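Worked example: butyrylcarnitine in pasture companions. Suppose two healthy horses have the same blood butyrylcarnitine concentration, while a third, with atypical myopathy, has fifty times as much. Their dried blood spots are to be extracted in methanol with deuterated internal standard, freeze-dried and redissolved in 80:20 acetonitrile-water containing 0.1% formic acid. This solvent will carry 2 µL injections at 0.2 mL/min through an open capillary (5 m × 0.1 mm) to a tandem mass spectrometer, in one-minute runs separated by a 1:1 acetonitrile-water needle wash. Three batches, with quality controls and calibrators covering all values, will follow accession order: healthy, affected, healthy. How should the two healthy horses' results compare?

The two healthy horses should give the same result within assay precision, since they start at the same concentration and the deuterated standard corrects for differences in ionisation and losses after extraction.

One of them, however, is always injected after the affected horse, so could residue raise its reading? With a fiftyfold difference, carryover of 1% would add 50% to the healthy value, and about 0.2% would be needed to match a typical assay scatter of roughly 10%. Repeating the same order in three batches would not average such a bias away.

The question is whether that much would remain. The capillary holds about 39 µL, so at 200 µL/min the sample passes through in about 12 seconds, leaving time for roughly four more capillary volumes of clean solvent before the run ends. There is no column packing to retain it. Butyrylcarnitine is small, polar and readily soluble in both the acidified carrier and the needle wash, with little of the surface stickiness of long-chain acylcarnitines. For such a compound in a washed injector, a rough expectation is carryover below 0.1%, and often well below. That would add less than 5% to the next horse's value, which is within ordinary variation for dried blood spots.

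The obvious reading therefore holds. The two healthy horses should agree within normal measurement error in all three batches, with the affected horse about fifty times higher than either.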